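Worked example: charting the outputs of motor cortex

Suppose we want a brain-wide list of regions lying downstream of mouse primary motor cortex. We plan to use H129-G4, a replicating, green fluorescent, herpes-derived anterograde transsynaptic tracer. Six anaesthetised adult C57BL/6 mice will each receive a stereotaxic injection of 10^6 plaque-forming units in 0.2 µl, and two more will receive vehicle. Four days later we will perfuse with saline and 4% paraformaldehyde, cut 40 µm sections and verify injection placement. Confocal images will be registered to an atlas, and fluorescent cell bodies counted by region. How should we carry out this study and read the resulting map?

The obvious reading is that every green region lies downstream of motor cortex. However, H129's anterograde preference is not absolute: it can enter terminals at the injection site and label input neurons retrogradely. A concentrated injection and four days of replication allow those cells to become bright and label their own targets. This matters because motor thalamus, somatosensory cortex and contralateral motor cortex both send and receive connections. Vehicle controls cannot distinguish the routes.

Add earlier time points, around 24–48 hours, and compare with a retrograde tracer and a non-spreading anterograde axon label. Read the four-day map as candidate direct and indirect targets, possibly mixed with inputs, until direction is independently confirmed.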